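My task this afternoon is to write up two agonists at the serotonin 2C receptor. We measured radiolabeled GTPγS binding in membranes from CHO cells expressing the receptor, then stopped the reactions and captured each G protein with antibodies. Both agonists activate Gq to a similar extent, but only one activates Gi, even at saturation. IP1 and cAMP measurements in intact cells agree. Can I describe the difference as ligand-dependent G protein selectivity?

I should report it as selectivity and carry on with the usual concentration-response analysis. A single missing response would make me hesitate if the receptor had been activated in detergent, because micelles can suppress one coupling while sparing the others. That would call for a repeat in lipid. Here, activation took place in cell membranes, so the receptor already had its bilayer, and intact cells show the same pattern. Reconstitution would answer no open question. I will plot both pathways against their baselines and state the cell system used.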